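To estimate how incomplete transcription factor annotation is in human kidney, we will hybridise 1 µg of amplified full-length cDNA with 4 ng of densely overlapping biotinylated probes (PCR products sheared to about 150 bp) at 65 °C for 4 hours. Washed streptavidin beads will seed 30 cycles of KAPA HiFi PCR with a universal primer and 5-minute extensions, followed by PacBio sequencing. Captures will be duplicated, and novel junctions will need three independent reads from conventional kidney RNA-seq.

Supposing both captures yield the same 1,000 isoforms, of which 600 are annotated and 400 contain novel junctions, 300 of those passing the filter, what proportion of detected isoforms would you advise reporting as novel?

Let's start with what could manufacture a novel isoform. Probe fragments enter the PCR on the beads, and they could prime on cDNAs, making partial products that switch templates over 30 cycles. Duplicate captures would not exclude this, since the same artefact could recur.

However, priming through shared sequence mostly reshuffles existing junctions, whereas we are calling novelty from new junctions. We also require three reads from RNA-seq that never met these probes. To lower our figure materially, dozens of artificial junctions would have to appear independently there, which is unlikely. Long extensions further limit incomplete products. Any false junctions should therefore fall mainly among the 100 that failed, alongside real ones too rare to confirm. The filter does validate junctions rather than every full-length exon combination, so we should describe the result that way.

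We should report 30%, or 300 of 1,000 detected isoforms, as containing independently supported novel junctions, with another 10% listed as unconfirmed candidates. If we remove those candidates from the final catalogue, the figure becomes 300 of 900, or 33%, with that denominator stated. These are proportions of distinct isoforms detected by this panel, and they do not measure transcript abundance.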